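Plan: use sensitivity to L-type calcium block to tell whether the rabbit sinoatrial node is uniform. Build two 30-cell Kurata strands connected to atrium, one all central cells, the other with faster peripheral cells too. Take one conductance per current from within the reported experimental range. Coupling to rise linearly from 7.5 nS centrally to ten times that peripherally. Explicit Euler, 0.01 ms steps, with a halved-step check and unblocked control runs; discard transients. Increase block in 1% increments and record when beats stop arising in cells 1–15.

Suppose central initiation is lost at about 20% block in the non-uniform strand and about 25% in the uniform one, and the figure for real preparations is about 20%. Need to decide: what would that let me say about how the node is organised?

I first want to know how far apart these thresholds really are. At 20% block, 0.80 of the L-type conductance remains, and at 25%, 0.75 remains. Because block simply multiplies that conductance, lowering its starting value in the uniform strand by about 6% would move its threshold to 20%. Experimental conductance ranges commonly span tens of percent or more, so an equally defensible choice could make the uniform strand match. Potassium currents and atrial loading add further freedom. The 1% increments give me precision for one parameter set only.

Could the integration matter as much? With a capacitance of roughly 30 pF and maximum coupling of 75 nS, the coupling time is about 0.4 ms, some forty times the step. Together with the halved-step check, that makes numerical error an unlikely explanation.

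I also wonder what losing central initiation means in each strand. Peripheral cells, helped by sodium current, may take over while the tissue keeps beating, whereas an all-central strand may simply fall silent under the atrial load. Both count as beats no longer arising in cells 1–15, so similar thresholds could describe different events. I would need to compare the same event with the real preparations, whose 20% figure is itself unlikely to be accurate to a few points if inferred from drug concentration.

I could therefore say that this non-uniform model is compatible with the observed sensitivity, but not that the node is non-uniform or that a uniform node is excluded. I would next sample conductances and coupling across their plausible ranges for both organisations, retain the sets that beat normally and drive the atrium, and compare their threshold distributions. I expect substantial overlap around 20%. Whether the leading site shifts or beating stops, and how the strands respond to sodium block or removal of the atrium, are more promising ways to distinguish them.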